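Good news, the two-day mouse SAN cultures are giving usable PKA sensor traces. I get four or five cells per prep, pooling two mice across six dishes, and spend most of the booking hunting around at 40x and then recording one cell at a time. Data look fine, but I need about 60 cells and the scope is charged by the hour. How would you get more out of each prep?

I'd concentrate the cells and record several at once, since each drug addition uses up a whole dish.

1. Plate into two or three dishes, in a 20 to 50 µl laminin-coated spot or a small silicone insert.
2. Find cells before the booking on a free microscope, using gridded dishes, or run a quick 10x tile scan and save the positions.
3. Record with multipoint acquisition and focus lock. One frame every 10 seconds usually suffices for PKA. Without a motorised stage, try 20x with binning for whole-cell signals.
4. Count spindly and total cells in marked fields at plating and on day two. Four or five from two mice suggests substantial losses, and fixing those could be your biggest gain.

If plenty start spindly but turn stubby, look at the medium. With BDM or no contraction inhibitor, most can round up by day two, leaving just a few good ones. Try 20 µM (S)-nitro-blebbistatin instead to preserve shape, on half a prep first since results vary between labs. Ordinary blebbistatin at about 6.5 µM is the fallback, but it loses a few spindles, fluoresces and is phototoxic under blue light. Keep either dark and wash it out well. If cells vanish, allow longer attachment and change medium more gently. If they look good but dim, titrate the virus up.

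Ten cells per prep would get you there in six preps. Settle any culture changes before the main series, and spread conditions across preps, since those are your biological replicates.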